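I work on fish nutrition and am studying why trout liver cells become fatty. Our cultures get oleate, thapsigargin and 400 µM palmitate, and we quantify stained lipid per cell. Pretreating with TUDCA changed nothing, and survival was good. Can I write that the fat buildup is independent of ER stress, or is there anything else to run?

Lower the palmitate before writing that, because heavy loading can hide a chaperone's effect altogether. Keep oleate constant and compare 0, 50, 100, 200 and 400 µM palmitate, since thresholds from human cells may not transfer to trout. At each dose, test fatty acids with neither drug, either drug and both. Subtract the fatty-acid-only value from the thapsigargin value to find the lipid added by stress. Look for TUDCA rescue at the smallest dose where that increment is convincing. Reproducible rescue there supports an ER stress contribution at that load.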